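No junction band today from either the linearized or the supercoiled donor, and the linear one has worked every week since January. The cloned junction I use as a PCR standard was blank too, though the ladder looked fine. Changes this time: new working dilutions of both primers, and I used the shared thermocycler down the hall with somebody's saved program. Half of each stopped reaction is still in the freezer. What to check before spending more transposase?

Check the PCR first. The cloned junction needs no transposase, so its failure points to amplification, and your reactions may be perfectly good. The ladder largely clears the gel and stain. Leave the frozen halves alone until the standard works again.

My first suspect is the saved program, which may have the wrong annealing temperature, too few cycles, a short extension, an inadequate hot-start activation or the lid heating off. Read it step by step against yours, and look at the run log if there is one. The primer dilutions are a close second, through a tenfold error, the wrong stock or the same primer in both tubes. Remake them from thawed, well-mixed stocks, usually 10 µL of 100 µM plus 90 µL water, for 0.2 to 0.5 µM each in the PCR. Primer dimer on today's gel would suggest that the polymerase was active, though its absence tells you little.

The quickest route is to amplify just the standard with the suspect dilutions and with fresh ones, on your usual machine and program, alongside a no-template control. If only the fresh primers work, discard the others. If both work, the culprit was the shared cycler or its program, or a one-off omission from the master mix. Running a duplicate pair down the hall on the saved program will separate those. If you have to keep using that machine, enter your own program under your name.

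If nothing amplifies, use fresh polymerase, buffer, dNTPs and a new dilution of the standard, and include an unrelated template and primer pair that you trust. If only that pair works, reorder your primers.

Once the standard is back, test 1 to 2 µL of each saved reaction with your usual cleanup or dilution, since carried-over EDTA or SDS can inhibit PCR. Only if the linear donor is still blank, and a sample spiked with standard amplifies, would I spend more transposase.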